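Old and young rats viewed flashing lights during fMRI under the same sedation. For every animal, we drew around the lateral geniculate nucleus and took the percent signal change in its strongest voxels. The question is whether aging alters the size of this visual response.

A boundary determines which few voxels can rank highest, so measured response = true response + boundary error. Subtracting groups leaves the difference in their errors, which need not be zero.

Measure each rat using both an age-blind drawing and a common atlas outline, holding the selection rule constant. Drawn minus atlas cancels the true response, so compare that remainder between ages. Then vary voxel selection separately. Claim an aging effect only if its direction and approximate size hold across outlines. The concern rests on limited human evidence, and this checks whether it extends to your rats.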